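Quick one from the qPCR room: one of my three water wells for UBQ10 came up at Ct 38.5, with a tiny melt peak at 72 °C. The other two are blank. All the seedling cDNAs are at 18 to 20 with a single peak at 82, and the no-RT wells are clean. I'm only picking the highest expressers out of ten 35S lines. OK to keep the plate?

Yes, keep the plate. A Ct of 38.5 in one water well, melting 10 °C below your product, is almost certainly primer dimer. Your samples come up over 18 cycles earlier with no such peak, so it won't affect the ranking. Go ahead and pick your highest expressers.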